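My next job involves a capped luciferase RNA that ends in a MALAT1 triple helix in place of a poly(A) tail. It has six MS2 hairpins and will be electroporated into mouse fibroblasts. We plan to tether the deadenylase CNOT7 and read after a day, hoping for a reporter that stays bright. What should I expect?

That hope rests on denying an enzyme its substrate. But a tethered protein can repress by routes other than its own chemistry, probably by attracting additional machinery. Removing the tail might leave those routes open, so our supposedly resistant reporter could go dim.

Circles are my reason for suspicion. With no ends at all, synthetic ones can lose over 90% of their output to tethered CNOT7 or DCP1A, while the circle-decay factor YTHDF2 takes about 40% from plasmid-derived ones. Inactive CNOT7 still represses, and the decapping enzyme DCP2 doesn't in plasmid assays.

I can't transfer those sizes to this RNA. Before calling it resistant, I'll compare CNOT7 with Flag-tagged coat protein, with and without hairpins, normalising to a hairpin-free reporter. I'll include the D40A mutant to ask whether any repression needs catalysis, never as my negative control.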